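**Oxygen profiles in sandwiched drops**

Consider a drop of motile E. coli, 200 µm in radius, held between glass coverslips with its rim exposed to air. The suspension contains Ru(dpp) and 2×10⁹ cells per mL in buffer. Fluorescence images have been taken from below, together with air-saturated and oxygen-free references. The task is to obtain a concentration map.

Intensity misleads when a drop's centre becomes anoxic, because cells settle there and dim the dye as oxygen would. This requires a radius greater than the oxygen penetration length. That length is about 300 µm at 8×10¹⁰ cells per mL in buffer and varies inversely with the square root of density. Here it approaches 2 mm, far beyond the radius, so cells keep swimming throughout.

Convert the entire drop as usual. Subtract background, divide by the air reference to obtain F, and use c/c_sat = (F₀/F − 1)/(F₀ − 1), with F₀ the similarly normalised oxygen-free reference.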